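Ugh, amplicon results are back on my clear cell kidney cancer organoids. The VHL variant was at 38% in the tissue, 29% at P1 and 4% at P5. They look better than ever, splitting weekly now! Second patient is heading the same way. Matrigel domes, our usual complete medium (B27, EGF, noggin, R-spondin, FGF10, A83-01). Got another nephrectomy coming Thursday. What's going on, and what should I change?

Normal kidney epithelium is almost certainly taking over, hence the weekly splits. The R-spondin and A83-01 in your medium help it grow, while clear cell tumour generally needs neither. A VHL wild-type tumour subclone is much less likely, since VHL loss is usually truncal. To confirm, run CA9 flow on P5, or compare 3p loss with the tissue. Both should have largely disappeared.

For Thursday, I would change these things:

- Leave out A83-01 and R-spondin from the first plating. Noggin and FGF10 can go too, but keep EGF, which most of these tumours need.
- Ask pathology for viable, golden tumour well away from the margin, and cryopreserve some fragments.
- Digest briefly and enrich CA9-positive cells by magnetic beads or sorting, as leaner medium may only slow normal cells. Order the antibody today.
- Put most into domes in the new medium, with a few in your usual medium for comparison and a backup adherent culture in DMEM/F12 with 10% FBS. Add 10 µM Y-27632 for the first week.
- Check VHL at P1, P3 and before experiments, and freeze early. Keep the slow, scruffy wells, which may be your tumour. Expect splits every two to three weeks.

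For the existing patients, sort CA9-positive cells from the earliest passages you have into the new medium, starting with the second patient now. The first was probably still at least half tumour at P1, whereas P5 is hardly worth rescuing.

If the sorted cells won't expand, run experiments on fresh fragments or P0 to P1 cultures within two weeks.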